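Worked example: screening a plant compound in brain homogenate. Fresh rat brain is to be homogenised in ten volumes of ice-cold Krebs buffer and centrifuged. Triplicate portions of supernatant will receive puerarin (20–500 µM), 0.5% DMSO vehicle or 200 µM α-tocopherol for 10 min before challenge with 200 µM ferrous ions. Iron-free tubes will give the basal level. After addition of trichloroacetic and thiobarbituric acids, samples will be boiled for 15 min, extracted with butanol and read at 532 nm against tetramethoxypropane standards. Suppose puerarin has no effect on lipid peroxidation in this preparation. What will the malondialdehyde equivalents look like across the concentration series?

Brain is rich in polyunsaturated lipids, and the supernatant from a low-speed spin retains plenty of membrane. Ferrous ions drive peroxidation of these lipids, yielding malondialdehyde and related products that form a pink adduct with thiobarbituric acid on boiling. The iron-challenged vehicle tubes should therefore read well above the iron-free tubes.

Could puerarin change the colour without changing peroxidation? It would need to absorb near 532 nm or generate an appreciable amount of interfering product. Puerarin absorbs in the ultraviolet, with essentially no absorbance at the reading wavelength. It does carry a glucose unit, and sugars can give some colour in this assay, but that generally takes many millimolar or more. Here there is at most 0.5 mM, held by a carbon–carbon bond that resists acid hydrolysis, so its contribution should be negligible. With DMSO matched at 0.5%, any radical scavenging by the solvent is shared by the puerarin and vehicle tubes.

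α-Tocopherol interrupts the lipid radical chain and should lower the reading towards basal, showing that the assay can detect protection. An inactive compound leaves the same amount of reactive aldehyde in each tube, however much of it is added.

The malondialdehyde equivalents will be flat from 20 to 500 µM puerarin, at about 100% of the iron-plus-vehicle value within triplicate scatter, and clearly above both the basal and α-tocopherol values.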